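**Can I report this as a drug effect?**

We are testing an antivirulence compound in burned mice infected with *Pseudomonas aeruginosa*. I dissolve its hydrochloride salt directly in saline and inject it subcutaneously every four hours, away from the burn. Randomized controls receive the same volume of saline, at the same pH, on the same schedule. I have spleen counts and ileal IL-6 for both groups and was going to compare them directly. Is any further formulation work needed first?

**Best answer:** A hasty verdict that your vehicle has hidden the benefit would be wrong and would waste mice. That problem arises when the carrier treats the infection itself. PEG400 inhibits *P. aeruginosa* at common formulation strengths, and 5% DMSO/40% PEG400 can lower organ counts and inflammation from a remote site, leaving a loss of signal that matched controls cannot repair. Your compound goes straight into saline, so neither solvent is present, and both groups receive equal fluid. Compare them as planned and report the difference, with its confidence interval, as the drug's effect.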